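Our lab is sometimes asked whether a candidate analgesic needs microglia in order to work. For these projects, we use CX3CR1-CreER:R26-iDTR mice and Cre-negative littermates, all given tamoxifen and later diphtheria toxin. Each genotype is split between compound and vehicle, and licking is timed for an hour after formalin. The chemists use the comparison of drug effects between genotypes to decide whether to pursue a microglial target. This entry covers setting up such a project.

1. **Schedule compound, formalin and scoring for day 3, with the last toxin dose as day 0.** Dorsal root ganglion macrophages are killed despite the wait after tamoxifen. Their numbers rebound by day 3, whereas spinal microglia stay largely absent through day 4. On day 1, a drug acting on those macrophages could lose its effect and be mistaken for a microglial drug.

2. **Use the regimen to which this timing applies.** Give four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart. Wait at least three weeks to spare monocytes and skin macrophages, then give two toxin doses of 50 µg/kg, 48 hours apart.

3. **Pilot the window first, because it rests on little evidence.** Sample about six mice per point, before toxin and on days 2, 3 and 4. Count Iba1-positive cells in dorsal horn and lumbar ganglia, and F4/80-positive cells in paw skin. Divide each density by its control value, and adopt the earliest day with ganglion and skin ratios near one and a low spinal ratio.

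4. **Check rotarod performance and uninflamed mechanical and thermal thresholds.** These should match toxin-treated controls, or general impairment could pass for analgesia.

5. **Stain the same three tissues from the mice you tested.** This establishes which cells were missing. A weakened second phase with a preserved first cannot do so, because macrophage depletion can look identical. Intraperitoneal clodronate is no shortcut, since it may leave ganglion macrophages intact.

6. **Estimate the genotype-by-treatment interaction once the staining passes.** A smaller drug effect after ablation supports microglial involvement, provided enough licking remains for a further reduction to be detectable.

7. **Send the limits with the result.** The chemists need to know that brain microglia were also removed and that repopulated macrophages may respond abnormally. Experiments lasting several days outrun the window and need a complementary method.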